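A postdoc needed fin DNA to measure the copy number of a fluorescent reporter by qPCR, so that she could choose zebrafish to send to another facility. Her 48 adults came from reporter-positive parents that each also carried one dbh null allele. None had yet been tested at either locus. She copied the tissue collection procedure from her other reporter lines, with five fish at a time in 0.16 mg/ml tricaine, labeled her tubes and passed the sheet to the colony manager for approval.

The manager's review centered on the background mutation. Although the assay concerns the reporter, about a quarter of these animals will be dbh−/−. They grow up looking like their siblings, yet often die after 0.16 mg/ml tricaine. At 0.08 mg/ml they survive. Trying the customary bath on a few first would either give false confidence or cost a mutant, so the revised procedure applies to all 48.

1. Make buffered tricaine at 0.08 mg/ml. The stock volume is the desired concentration multiplied by the final volume and divided by the stock concentration. For 300 ml, use 6 ml of 4 mg/ml stock and 294 ml of system water.
2. Immerse a single animal and watch it. Take the tissue once it can no longer stay upright and does not react to a soft tail pinch, while its gill movements are still even.
3. Expect a longer wait than with the other lines, and do not top up the anesthetic. Let any fish that remains reactive recover without sampling, and ask the veterinarian how to proceed.
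4. Place each sampled fish at once in a labeled tank of fresh system water. Flush water over the gills if breathing weakens. Observe it until swimming is normal, and look again that afternoon and the following morning.
5. Test the DNA for dbh as well as the reporter, including DNA from any fish that dies. About 12 homozygotes are expected, with a standard deviation of three. Losses falling mainly in that group would implicate the procedure.
6. Choose heterozygotes to found the new colony, since homozygous adults sometimes die while mating or soon afterward. Send the anesthesia instructions along with them.

The manager added that the lower concentration is a working figure from one laboratory, with no known mechanism behind it. Doses between the two have not been shown to be safe, and the advice does not establish a dose for longer operations.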